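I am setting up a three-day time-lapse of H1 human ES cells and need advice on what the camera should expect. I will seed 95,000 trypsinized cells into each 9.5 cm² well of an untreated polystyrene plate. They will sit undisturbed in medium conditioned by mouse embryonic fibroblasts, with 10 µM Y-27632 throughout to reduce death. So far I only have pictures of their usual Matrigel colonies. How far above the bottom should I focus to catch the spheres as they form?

Focus on the plastic itself and set the software to detect single cells. Your conditions should produce mostly attached, separate cells with large nuclei by days 2–3. Y-27632 does more than reduce death. Sustained ROCK inhibition loosens myosin II-dependent junctions and, with conditioned medium, allows attachment even to untreated polystyrene.

Keep your density, surface and medium as planned, and include the drug at each feed. Swapping in mTeSR would cost you attachment, and adding Matrigel would bring back colonies. Finish or passage by day 3–4, before local crowding produces clusters.

Run a pilot first, as only one laboratory's evidence underlies this prediction. Fix it alongside a colony control and label Oct3/4 and E-cadherin. Among Oct3/4-positive cells, calculate the share with a line of E-cadherin along a shared border, scoring about 50–100 cells in at least five areas in three independent runs. A low share relative to colonies confirms dispersal.

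The scattered cells should still self-renew. Check Nanog, three-germ-layer potential and colony recovery on Matrigel without the drug.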